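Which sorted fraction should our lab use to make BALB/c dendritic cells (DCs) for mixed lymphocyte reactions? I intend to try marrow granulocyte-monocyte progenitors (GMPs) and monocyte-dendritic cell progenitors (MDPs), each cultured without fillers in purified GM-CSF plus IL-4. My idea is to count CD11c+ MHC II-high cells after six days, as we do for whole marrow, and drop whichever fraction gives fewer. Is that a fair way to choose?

A day 6 ranking could make you throw away a productive fraction simply because it is slower. For C57BL/6-background cells in GM-CSF-conditioned medium, MDP-derived DCs peak in the first week and GMP-derived DCs peak once the second week is over. The gap remains without fillers, and doubling the input doesn't remove it. In that system, people should collect MDPs at about one week and GMPs at about three.

You have a different strain, purified cytokine and added IL-4, and the schedule isn't established for those conditions. Test your endpoint as part of the first run.

1. From a single GMP sort, seed enough identical wells for replicates on two dates. Seed the MDPs at the same input, also for two dates, so that you can compare the fractions at matching ages.
2. Use your own medium and cytokine concentrations throughout, since those are the conditions you need an answer for.
3. Replace half the medium with fresh cytokine-containing medium every three to four days.
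4. On day 6, harvest the first group of wells. Stain for viability, CD11c and MHC II, and use counting beads to get the absolute number of live DCs per well. With no fillers present, they all descend from the cells you sorted.
5. Continue feeding the second group, even if the GMP results so far look hopeless. Giving them just two extra days would not reveal a delay of the kind seen in C57BL/6 cultures.
6. On day 21, repeat the measurement with the same collection method and gates.
7. Set the late GMP count beside the early one, using cell numbers and not the percentage of DCs.

A clearly larger number on day 21 tells you that six days is too short for your GMPs. In that case, weigh their late yield against about two more weeks of feeding. Choose your fraction once both counts are in.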